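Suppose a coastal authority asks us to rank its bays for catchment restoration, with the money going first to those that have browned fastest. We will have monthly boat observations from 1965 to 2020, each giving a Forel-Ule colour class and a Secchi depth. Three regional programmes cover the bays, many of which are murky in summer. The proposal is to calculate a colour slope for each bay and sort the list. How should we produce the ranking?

Your ranking depends on those slopes, so begin with how the numbers arise. The colour scale has two parts: the blue-to-green Forel set, classes 1-11, and the yellowish-to-brown Ule set, classes 12-21. Old records can go for years with almost nothing from the upper part, even in turbid water. The evidence is thin and comes from coastal monitoring, so we have to check our own programmes.

Perhaps crews seldom used the Ule set. Perhaps turbid water really was greener. The missing classes cannot tell us which, and a bay could top our list because its observers changed method. You won't catch that with a range check, since every value can be legal. Colour may even correlate with Secchi depth overall.

First, remove values outside 1-21.

Second, and this matters most, make a table by programme and year. Count the turbid samples, taking a Secchi depth of 2 m or less, and then count how many of those reached class 12.

Third, read the table. High classes throughout make a missing set unlikely. Few turbid samples tell you little. Years of plentiful turbid samples with almost no high classes are suspect. Mark where high classes become consistent, because one early brown reading doesn't establish routine use.

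Fourth, seek equipment records for the suspect years. A log that never mentions the kit does not show that it stayed the same.

Fifth, if the records don't settle it, fit each affected bay with and without the whole suspect period and show both rankings. Don't call the shorter fit corrected. The size of any bias is unknown, you may have removed real change, and the later years aren't proven sound.

You could instead rank by Secchi trends, provided you call that a ranking of clarity loss. Check the resolution, since whole-metre readings can hide change at 1-2 m.

This authority wants browning, so wherever an unexplained boundary appears, give it both rankings and mark those bays as unresolved.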